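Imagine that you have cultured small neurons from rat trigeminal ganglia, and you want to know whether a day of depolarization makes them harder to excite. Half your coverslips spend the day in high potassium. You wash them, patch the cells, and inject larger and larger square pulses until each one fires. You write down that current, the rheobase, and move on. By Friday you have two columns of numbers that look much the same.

If you now announce that nothing changed, you may be calling a neuron normal when it can barely manage one spike. A square pulse arrives so fast that it can beat sodium channel inactivation, even in a cell short of sodium current. Slow depolarization gives the channels time to inactivate, which is probably why it exposes the shortage.

So give every cell both shapes, from −60 mV, within an hour of washout. Deliver 1 s ramps, adding 10 pA to the peak each sweep, until firing is reliable or you reach 1 nA. Those are mouse settings, so check that most of your rat controls fire within them. Then find rheobase with 1 s steps, and count spikes at one, two, three and four times that current.

What about the cell that fires to a step but never to a ramp? It may be your best evidence. Keep it, censored at 1 nA, when comparing ramp rheobase, and compare the fractions responding with Fisher's exact test. Throw it out and you shrink the very effect you came to measure.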